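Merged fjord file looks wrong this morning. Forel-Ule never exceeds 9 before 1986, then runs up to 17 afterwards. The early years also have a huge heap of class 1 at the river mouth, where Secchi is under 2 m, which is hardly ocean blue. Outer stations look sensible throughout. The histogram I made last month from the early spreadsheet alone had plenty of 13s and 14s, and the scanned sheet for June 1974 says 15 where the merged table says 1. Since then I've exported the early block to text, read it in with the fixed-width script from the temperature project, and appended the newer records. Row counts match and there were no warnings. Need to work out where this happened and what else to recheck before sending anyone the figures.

Almost certainly the fixed-width script reads only the first character of Forel-Ule, turning 10-19 into 1 and 20-21 into 2. The single-digit outer stations would survive that.

I'll check June 1974 in the text export. If it says 15, the script's widths are wrong; if 1, the export clipped it. Either way, I'll rebuild by reading the spreadsheet directly or via CSV, since true and truncated 1s now look identical.

Other fields could be clipped or shifted too, so I'll compare every column with the spreadsheet, especially Forel-Ule's neighbours, Secchi decimals, dates and coordinates. The early histogram should match last month's, and a dozen scans either side of 1986 should agree with the table. Then I'll regenerate all figures and trends, because this would have manufactured browning.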